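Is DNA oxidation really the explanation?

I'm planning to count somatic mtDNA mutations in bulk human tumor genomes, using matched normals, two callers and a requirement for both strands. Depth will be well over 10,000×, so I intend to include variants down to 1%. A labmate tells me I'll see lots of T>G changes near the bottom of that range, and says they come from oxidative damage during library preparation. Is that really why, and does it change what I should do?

That explanation isn't settled. An excess of T>G can indeed turn up when bulk tumor genomes are called down to 1%, even with your depth and all your filters. But its origin has not been demonstrated, whether in library preparation or anywhere else. Some kind of technical artifact is suspected. A separate, real mutational process is also possible, though it fits poorly with the known mitochondrial spectrum.

You can act without knowing the cause. Raise your threshold to 5%, which gives the expected spectrum of mostly heavy-strand C>T and light-strand T>C, with the strands' roles swapped in the control region. Regard a count that includes 1–5% calls as potentially inflated.

In practice, run Mutect2 in its mitochondrial mode alongside a tumor-normal caller that uses SAMtools mpileup, and accept only what they share. Throw out anything at 513–525 or 3105–3109. Then keep variants with more than 5% mutant reads in the tumor, less than 1% in the normal, and no fewer than two supporting tumor reads on either strand.

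If you still hope to go lower, let your own data decide. Make one strand-specific spectrum from calls between 1% and 5% and another from calls over 5%, separating out the control region in each. Matching spectra mean you can lower the threshold, then confirm the calls you care most about in an independent library. If the low group picks up T>G or sheds its strand bias, or you can't make the plots, stick with 5%. And if the faint mutations are themselves what you want to study, get them validated in independent, error-corrected libraries before drawing conclusions.

When you write it up, don't attribute the T>G calls to oxidation or suggest that real mutations under 5% are scarce. Give the count and say that it was made at a 5% threshold.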